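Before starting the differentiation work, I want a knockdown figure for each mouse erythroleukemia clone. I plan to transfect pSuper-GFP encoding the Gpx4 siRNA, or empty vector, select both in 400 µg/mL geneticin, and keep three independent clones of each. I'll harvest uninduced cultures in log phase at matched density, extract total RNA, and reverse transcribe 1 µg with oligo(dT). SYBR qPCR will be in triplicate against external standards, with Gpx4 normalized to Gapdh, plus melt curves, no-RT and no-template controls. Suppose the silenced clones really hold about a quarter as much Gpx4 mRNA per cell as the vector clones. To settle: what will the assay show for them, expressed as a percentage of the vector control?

The silenced clones will read about 25% of the vector control, which is roughly 75% knockdown.

With equal RNA input and efficient amplification, a fourfold drop in Gpx4 mRNA delays its threshold crossing by about two cycles, while Gapdh stays put. The external standards convert those cycle values into quantities and account for differences in primer efficiency. Dividing by Gapdh then corrects for variation in input and reverse transcription.

Could transfection or selection shift Gapdh enough to distort the ratio? It would have to shift differently in the two groups, and Gapdh would need to halve specifically in the silenced clones to turn 25% into 50%. Both groups carry the same backbone, express GFP and have survived the same geneticin concentration, so effects of those treatments cancel. The acute stress of transfection is weeks past by the time clones have grown out. Harvesting uninduced, log-phase cells at matched density also removes differentiation and growth state as likely causes of a difference. Gapdh is a reasonable reference here.

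For each clone, average the triplicates, divide Gpx4 by Gapdh, and express the result relative to the mean of the three vector clones. Expect some scatter, since an error of a third of a cycle moves 25% to roughly 20% or 31%, and integration sites will give real differences between clones. Report each clone's figure alongside the group mean of about 25%.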